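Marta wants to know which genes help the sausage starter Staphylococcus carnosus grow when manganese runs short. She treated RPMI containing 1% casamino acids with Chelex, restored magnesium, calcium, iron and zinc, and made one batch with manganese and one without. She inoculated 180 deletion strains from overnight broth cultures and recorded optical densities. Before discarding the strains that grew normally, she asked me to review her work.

Keep those strains. This design finds genes needed while iron is plentiful, but just 1 µM iron can rescue a mutant that copes poorly with manganese scarcity. Broth precultures also carry metals into the assay.

Repeat the screen with only 1 mM MgCl₂ and 100 µM CaCl₂ added after Chelex. Preculture overnight in this base, then dilute 1:100 into base alone, base with 1 µM manganese, iron or zinc separately, and base with all three. Pilot with wild type and, ideally, a known sensitive mutant, because wild type alone cannot reveal masking.

Calculate R = mutant OD / wild-type OD from blank-corrected readings before the plateau. Keep strains whose R is below one in the base and nearer one with manganese, even if iron also rescues them.

Since several metals are missing, confirm specificity independently. Check whether removing the manganese importers worsens the defect, relative to the importer-deficient parent.

Evidence for iron masking is limited to one gene in one species, so let the iron wells show whether it applies here.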